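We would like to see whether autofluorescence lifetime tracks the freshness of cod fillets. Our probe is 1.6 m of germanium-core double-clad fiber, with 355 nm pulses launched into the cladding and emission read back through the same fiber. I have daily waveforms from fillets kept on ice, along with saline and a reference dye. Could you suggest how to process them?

Expect two pulses, and analyze only the later one. The fiber itself fluoresces, chiefly at its launch end, while the cod's emission returns about 16 ns afterward. Their spectra overlap, so filters fail, and averaging over both shortens the apparent lifetime.

Subtract the baseline and keep everything from the valley through five to seven lifetimes. Find that segment's centroid, ΣtI(t)/ΣI(t), subtract the dye's equivalent centroid, and add the dye's known lifetime. Evidence across fibers is sparse, so check that saline is flat over the segment you keep.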